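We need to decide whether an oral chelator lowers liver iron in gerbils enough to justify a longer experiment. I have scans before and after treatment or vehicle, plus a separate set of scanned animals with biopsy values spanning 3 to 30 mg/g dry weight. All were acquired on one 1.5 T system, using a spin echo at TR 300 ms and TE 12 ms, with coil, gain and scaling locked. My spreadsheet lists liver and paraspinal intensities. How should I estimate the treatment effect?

Your locked settings and 300 ms TR matter most here. Customary division by muscle would have little scanner variation to remove, and below about 34 mg/g it can make estimates noisier. Muscle variability would enter both the baseline and final values, potentially hiding a modest drug response.

First build the conversion in the biopsied gerbils: ln(iron) = a + b × S, where S is simply the average intensity in uniform, vessel-free liver. Passing–Bablok regression is suitable if each animal contributes once.

Before looking at treatment groups, repeat that fit with liver/muscle and compare percentage errors, excluding one gerbil at a time and predicting its iron. Switch only if the ratio does better. This check matters because the case for liver alone rests on sparse evidence outside your species. Also inspect any phantom records, since drift between visits could masquerade as a change in iron.

Next, convert every treatment and vehicle scan using exp(a + b × S). Compare final log iron between groups, adjusting for baseline log iron. Bootstrap whole animals from both sets, refitting the calibration each time, to obtain a confidence interval.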